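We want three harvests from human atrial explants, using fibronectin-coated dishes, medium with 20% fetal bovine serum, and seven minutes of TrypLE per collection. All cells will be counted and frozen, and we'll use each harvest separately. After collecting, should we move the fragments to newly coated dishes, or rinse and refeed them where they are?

People often worry about pooling early and late cells, but you're keeping them separate. More relevant is that you would reuse a digested surface, and processing can carry off weakly held material. Breaking open yeast, for example, probably frees some proteins from stress-induced clusters, so they seem never to have joined.

For that sort of loss to hurt a culture, it must go unreplaced. In serum-free medium, TrypLE can leave a dish poorly adhesive, probably by removing fibronectin, and later harvests collapse unless it is reapplied at 10 µg/mL. Your medium contains 20% serum, which supplies attachment proteins, including fibronectin and vitronectin, at every feed.

Take the second option, since moving the fragments would only make them attach all over again. Collect the cells, rinse out the enzyme without dislodging the tissue, add your usual medium, and harvest again near confluence.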